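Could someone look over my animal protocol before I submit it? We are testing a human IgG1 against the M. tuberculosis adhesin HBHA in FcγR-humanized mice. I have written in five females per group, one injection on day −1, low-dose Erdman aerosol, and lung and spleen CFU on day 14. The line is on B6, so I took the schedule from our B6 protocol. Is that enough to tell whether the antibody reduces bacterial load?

The change that matters most is the harvest date. A B6 background does not guarantee B6 kinetics. For unknown reasons, these mice can have lower lung CFU at two weeks with no treatment at all, then reach roughly wild-type levels by four. You could miss a useful antibody because there was so little to reduce.

I would revise the protocol as follows.

1. Move a single harvest to about day 21. If a reviewer worries about mouse antibodies against human IgG, explain that the rise is expected later, around weeks four to five.

2. Cover the longer interval with a second injection. Give 50 μg intraperitoneally on day −1 and day 10, and treat isotype controls identically.

3. Request a pilot if you can afford one. Put untreated humanized and wild-type mice through the same aerosol run, with seven or eight per strain at each of weeks two, three and four. Adopt the first time point at which the humanized burden is near wild-type and comfortably above your detection limit.

4. Recalculate your numbers as n ≈ 16 × (SD/difference)² per group for 80% power. Both values are in log10 CFU, and the SD must come from humanized mice. If it were 0.5, detecting a half-log drop would take 16 per group, so five could reveal only a large effect. Using equal numbers of males and females is reasonable.

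5. Make lung CFU primary, because spleens may have no detectable bacteria at three weeks. Analyze undetectable counts as left-censored, for instance with a Tobit model.

6. Save serum at baseline and harvest to compare anti-human titers, particularly if you run past four weeks. Before believing a negative result, verify that your expected drop from the control burden would have been measurable.

Three weeks is a sensible default, though it has not been shown to beat two or four directly. Support comes from a single laboratory using Erdman, and the pilot will tell you how large the early gap is in your colony.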